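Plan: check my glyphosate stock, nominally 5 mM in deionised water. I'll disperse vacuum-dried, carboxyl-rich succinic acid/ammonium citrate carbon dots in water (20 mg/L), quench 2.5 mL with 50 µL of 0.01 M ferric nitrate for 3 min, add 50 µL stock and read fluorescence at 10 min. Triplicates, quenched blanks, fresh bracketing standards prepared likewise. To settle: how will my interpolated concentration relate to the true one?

The final 2.6 mL contains 50 µg of dots, 500 nmol of iron (about 190 µM) and nominally 250 nmol of glyphosate (about 96 µM). At a rough 2 to 10 mmol of carboxyl groups per gram, the dots offer 100 to 500 nmol of these groups. Glyphosate is thus plentiful enough to compete for iron, but at half an equivalent it is unlikely to exhaust the iron and saturate recovery. Iron not bound to dots may absorb some glyphosate and bend the response, but bracketing standards would share and reveal that curvature.

Salt could in principle screen the dots' charge and aggregate them. The ferric nitrate gives an ionic strength of only about 1 mM, and the stock adds roughly 0.1 to 0.3 mM, whereas simple screening usually needs tens of millimolar or more. Any bridging by iron itself is common to sample and standards.

The absence of buffer also deserves a look, because iron hydrolyses and both binding and fluorescence depend on pH. Release of roughly one to three protons per iron puts the mixture around pH 3.2 to 3.7, so the ferric nitrate largely sets the acidity and limits its own further hydrolysis. Glyphosate makes a smaller contribution, which is matched in standards of the same chemical form. Some iron ageing may continue over the 3 and 10 minute waits, but identical timing reproduces it in every tube. Bias would require a difference between stock and standards, and both are simply glyphosate in deionised water.

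The interpolated concentration should therefore match the true one within the precision of the calibration, with no expected bias in either direction. If the standards are expressed as final cuvette concentrations, the result is multiplied by 52, so about 96 µM corresponds to a 5 mM stock.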